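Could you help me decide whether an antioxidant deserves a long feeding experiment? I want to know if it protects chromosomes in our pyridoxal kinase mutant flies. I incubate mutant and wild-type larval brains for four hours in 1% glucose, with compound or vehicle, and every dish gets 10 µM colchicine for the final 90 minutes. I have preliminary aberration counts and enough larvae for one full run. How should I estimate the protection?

Improve the arrest first, because your estimate depends on scorable metaphases. In glucose, roughly two fifths of dividing mutant cells keep their spindles through colchicine, while wild-type cells lose theirs.

1. Dissolve tyrosine in warm 0.7% NaCl, cool, and add fetal bovine serum to 10%, giving 1.7 mM tyrosine. Use this in every dish from the start to roughly halve the resistance.
2. Test compound and vehicle in both genotypes, with and without glucose, at 25°C on your existing schedule.
3. Confine pyridoxal phosphate to a rescue control. It aids arrest but suppresses the damage your compound is meant to prevent.
4. Aim for 800 metaphases from at least eight brains per group, calculating 100 × aberrations / metaphases per brain.
5. In glucose-treated mutants, estimate protection as 1 − (compound mean / vehicle mean).

Watch for anaphases and stain parallel brains for tubulin, since some spindles will remain. Tyrosine appears not to alter breakage, so keep your preliminary counts. That evidence is limited, so also include glucose-treated mutants without tyrosine.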